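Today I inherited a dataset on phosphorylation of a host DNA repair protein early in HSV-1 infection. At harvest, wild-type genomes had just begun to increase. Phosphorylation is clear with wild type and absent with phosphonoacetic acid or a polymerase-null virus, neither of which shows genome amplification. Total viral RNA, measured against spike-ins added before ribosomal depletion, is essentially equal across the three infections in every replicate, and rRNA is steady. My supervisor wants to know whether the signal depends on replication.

Data like these arise when cells are harvested while most viral transcripts still come from incoming genomes. DNA synthesis has started, but the new templates have yet to add much RNA.

Later in infection I would be wary of this design. By then, blocking the polymerase leaves far less viral RNA, so a drug and a deletion can both remove a response that merely needs abundant expression. I would then want a nonreplicating virus that transcribes heavily, such as an ICP4 mutant.

That gap is absent in these samples. The blocked infections contain as much viral RNA as the infection that triggers phosphorylation. Because the comparison uses spike-ins with steady rRNA, differences in host shutoff have not manufactured the match. A shortage of total viral RNA therefore cannot explain the lost signal.

I will do the ordinary analysis, dividing phosphorylated protein by total protein, comparing conditions across replicates, and plotting genome copies and viral RNA alongside. I will tell my supervisor that the drug and the mutant together support replication dependence at this time point.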